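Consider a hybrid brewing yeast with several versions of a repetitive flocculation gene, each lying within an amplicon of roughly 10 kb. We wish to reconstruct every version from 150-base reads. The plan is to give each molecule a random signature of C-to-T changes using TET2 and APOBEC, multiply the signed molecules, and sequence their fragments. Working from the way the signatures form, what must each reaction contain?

1. A signature requires a random choice at each cytosine. Copying the target with equal amounts of dCTP and 5-methyl-dCTP supplies it, giving each position a methylation probability p of about 0.4–0.6. Two independent copies of one strand differ at a given cytosine with probability 2p(1 − p), or about one half, so even short stretches are distinctive.

2. Conversion will obscure which thymines were once cytosines. It follows that some unconverted material must be kept and sequenced to restore them.

3. TET2 shields the methylated cytosines, and complete APOBEC deamination turns the remainder into uracil. Shielded positions will read as C and the remainder as T.

4. The template now contains uracil, and its primer sites may have changed. We therefore need a long-range polymerase that reads uracil, and nested primers at sites that largely resist conversion on one strand.

5. Base pairing alone suggests that standard dNTPs will now suffice. In practice, such 10 kb templates amplify poorly or not at all with them, yet efficiently with 5-methyl-dCTP in the mix. This step cannot be derived, because its cause is unknown, but it can decide whether there is anything to sequence. Add the nucleotide again, and make sure the polymerase accepts it.

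6. Doing so does not redraw the signature. Methylcytosine is inserted opposite G just as cytosine is, and no further deamination follows. Any effect on the polymerase's error rate remains an open question.

7. The ratio in step 1 served to create diversity, so it does not determine the best ratio now. Equal parts are merely somewhere to begin.

8. Step 5 rests on an incidental finding at one human locus, so yeast needs its own check. Amplify two portions of one converted sample, one with the additive and one without, holding magnesium, cycling and the sum of dCTP and 5-methyl-dCTP constant.

If a gel shows no full-length band in either, examine template integrity, primers and polymerase. Otherwise, proceed with the additive when its band is stronger, and with standard dNTPs when it is not.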